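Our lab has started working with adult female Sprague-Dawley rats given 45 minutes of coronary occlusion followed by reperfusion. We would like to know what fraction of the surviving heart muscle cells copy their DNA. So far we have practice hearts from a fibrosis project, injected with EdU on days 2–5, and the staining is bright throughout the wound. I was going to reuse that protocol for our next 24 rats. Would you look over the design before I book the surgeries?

Spend those rats on finding when the myocytes respond. An EdU injection records only a brief period of replication, and a schedule suited to fibroblasts can miss muscle cells. After permanent ligation in adult male FVB/NJ mice, myocyte labeling is highest around days 12–15, at roughly ten or more times the first-week level. That timing rests on limited evidence and may not hold in reperfused rats, which could respond earlier.

1. Assign three rats each to days 2–5, 5–8, 8–11, 12–15, 15–18, and 18–21. Use the remaining six as shams spread across those windows.

2. Inject a rat-appropriate EdU dose daily, identical per kilogram in all groups. Always harvest two days after the final injection.

3. Collect five evenly spaced sections from the occlusion site downward. The mouse spacing is 500 µm, so widen it to cover your larger injury.

4. Hybridize an intronic RNAscope probe for rat Tnnt2, preferably with 20 probe pairs, before developing the EdU. Its nuclear signal avoids the confusion with neighboring cells that sarcomeric antibodies cause.

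5. For every rat, divide double-positive nuclei by all probe-positive nuclei and multiply by 100. Keep border, infarct, and remote tissue separate, and include myocytes surviving inside the infarct.

6. Budget for thousands of nuclei. Even the mouse peak is only about 0.5% in the border and 2% in the infarct. Relative counting error is about 1/√k, so k = 25 positives gives 20%. Each rat is one replicate.

7. Confirm delivery from interstitial labeling, and check that sham and remote myocytes are almost blank. A bright wound with negative myocytes tells you about that window only.

8. Run the definitive experiment in the best window, extending the pilot if labeling is still rising at three weeks.

To look for mitosis as well, seek phospho-histone H3 staining with condensed chromosomes. EdU alone does not show that cells divided.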